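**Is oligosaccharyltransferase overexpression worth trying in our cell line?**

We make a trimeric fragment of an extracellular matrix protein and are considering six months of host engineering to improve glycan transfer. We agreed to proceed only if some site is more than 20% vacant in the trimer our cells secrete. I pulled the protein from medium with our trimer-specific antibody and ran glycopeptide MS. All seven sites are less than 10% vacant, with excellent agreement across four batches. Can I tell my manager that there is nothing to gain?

**Best answer**

You can't make that call yet. Your threshold concerns all secreted trimer, but you measured the part your antibody binds. When binding depends on shape or on a glycan, that part can look more fully occupied by something like 20 percentage points or more. A site that reads 10% vacant might be 30% vacant overall, which would reverse your decision.

Looking only at sites away from the epitope won't protect you, because the antibody keeps or loses entire molecules. One unproven explanation is that poorly glycosylated trimers also fold less well and escape capture. Your four batches would agree either way, since they all passed through the same antibody.

Here is how to get the number you need.

1. Express a His-tagged version in two or more separate productions.
2. Split each harvest, sending one part through your usual purification and the other over nickel resin.
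3. Put the nickel eluate through size exclusion and keep the trimer peak, since monomers and dimers carry the tag too. Confirm it by native gel, bearing in mind that this does not establish folding.
4. Use one digestion and MS workflow for everything. At each site, divide the glycosylated peptide signal by the total of glycosylated and unglycosylated signals.
5. Set each site's route difference beside its batch variation. Don't average the seven, because one site is enough to trigger your project.
6. Apply your 20% threshold to the tag-purified trimer, and mark the route on every plot your manager sees.

For a cross-check, measure trimers in the antibody flow-through. With f as the fraction of trimers captured, f × bound occupancy + (1 − f) × unbound occupancy should match the overall value.

There isn't much evidence on how widely this effect applies. Yours could be negligible, or reversed if a glycan obstructs your antibody, so a blanket correction won't work. Both routes also miss anything degraded before secretion. For now, tell your manager that the captured fraction is well occupied and that overall vacancy may be considerably higher.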